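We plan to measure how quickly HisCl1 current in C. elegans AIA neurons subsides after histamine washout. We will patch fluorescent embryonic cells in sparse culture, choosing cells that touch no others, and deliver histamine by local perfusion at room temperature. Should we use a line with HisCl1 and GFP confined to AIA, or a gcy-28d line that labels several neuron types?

Drug passage through the cuticle is the usual worry, but your cultured cells have none around them.

Targeting just one cell type also recalls experiments in which a backup conceals a loss. Yeast lacking mitochondrial fission, for example, still retain protein aggregates because fusion builds nets that trap them. Likewise, worms with AIA-restricted silencing still learn to avoid butanone, probably through other neurons, which is why that question calls for a broad line followed by HisCl1 knockdown in AIA.

Such concealment needs a second source of the measured outcome. You are recording current across one isolated cell's membrane, and no other neuron can supply it. Broad expression would only make it harder to know which cell you had patched. Use the AIA-specific line, record a baseline, apply histamine, and fit the current's decay during washout.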